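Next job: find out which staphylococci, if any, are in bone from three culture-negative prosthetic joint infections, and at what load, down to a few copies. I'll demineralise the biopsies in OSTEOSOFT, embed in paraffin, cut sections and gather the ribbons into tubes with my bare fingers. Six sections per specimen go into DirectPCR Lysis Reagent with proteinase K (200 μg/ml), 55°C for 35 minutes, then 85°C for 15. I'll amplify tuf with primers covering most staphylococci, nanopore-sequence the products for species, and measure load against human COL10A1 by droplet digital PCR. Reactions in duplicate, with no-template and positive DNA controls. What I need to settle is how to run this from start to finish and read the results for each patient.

The handling has to change first: ribbons gathered with bare fingers cannot give interpretable results at a few copies. I'll use gloves, a mask and DNA-free forceps, with a fresh blade and decontaminated microtome for each specimen.

Skin sheds Staphylococcus epidermidis and its relatives, which also cause prosthetic joint infections. One touch could add more tuf copies than the bone contains, along with human DNA. Sequencing would name the contaminant, duplicates would agree, and no-template controls would stay clean because they never meet the ribbons.

The run will go as follows:

1. Take blanks, and ideally uninfected bone, through OSTEOSOFT, embedding and sectioning alongside each specimen.
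2. Discard the outer sections, collect two independent sets of six, and lyse as planned. Check staphylococcal recovery and inhibition with a separately handled, low-level cell spike.
3. Set up PCR away from amplified products, sequence tuf including the blanks, and run droplet digital PCR for tuf and COL10A1.
4. Express load per human cell as tuf copies divided by half the COL10A1 copies.

For each patient, the same species in both sets, clearly above the process blanks, supports its DNA being in the biopsy, though not viability. A single weak positive or blank-level signal is indeterminate. No signal, with good COL10A1 and spike recovery, means not detected at the measured limit. Any ribbons already touched must be recut.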